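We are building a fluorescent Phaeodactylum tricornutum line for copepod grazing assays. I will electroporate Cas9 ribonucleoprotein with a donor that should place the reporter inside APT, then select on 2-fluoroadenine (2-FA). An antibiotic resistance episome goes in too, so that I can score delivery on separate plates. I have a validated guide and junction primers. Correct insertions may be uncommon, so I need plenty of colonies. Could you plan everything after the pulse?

The most important choice is to put 5 µg/ml adenine in your 2-FA plates. It is easy to dismiss, because cells without APT have lost the enzyme that salvages it and can build purines from scratch. A test on your parent strain would also show toxicity. Even so, it lets substantially more knockouts through while the drug continues to exclude unedited cells.

1. Give the cells about two days in nonselective medium. Their existing APT protein needs time to decline, or it will still activate the drug.
2. Make half-salinity L1 agar with 1.53 mg/L 2-FA (10 µM) and 5 mg/L adenine free base (37 µM).
3. Treat your first electroporation as a pilot. Put equal shares on this agar and on 2-FA agar lacking adenine. Spread cells pulsed without a guide on both, where they should leave no colonies. Assess viability on plain agar, since adenine would distort that check.
4. In later runs, put everything except your delivery sample on the supplemented plates. Vary the density until you know which gives isolated colonies on a clean background.
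5. Lower the adenine to about 1 µg/ml on the antibiotic plates, which contain no 2-FA. Many episome recipients still have APT and could suffer at the full dose.
6. Wait a fortnight or longer, restreak, and genotype both APT alleles. Use your junction primers as well, because a small deletion can confer resistance without any reporter.
7. For each pilot medium, calculate yield = colonies × fraction confirmed edited ÷ cells plated.

The pilot is worthwhile because the benefit has had little direct testing and its mechanism is unresolved. The dose and resting time are also practical starting values that may not be optimal. Keep growing your parent strain without adenine.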